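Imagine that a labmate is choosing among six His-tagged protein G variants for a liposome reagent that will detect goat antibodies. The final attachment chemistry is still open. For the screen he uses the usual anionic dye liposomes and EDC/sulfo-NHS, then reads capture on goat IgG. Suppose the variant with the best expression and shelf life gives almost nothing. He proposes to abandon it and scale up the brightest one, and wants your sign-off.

I would hold the sign-off, since this screen ranks six conjugates and he is using it to choose a protein. A functional variant can lose its signal through direct coupling, even where a sibling with the same lysines keeps it. The evidence comes from a viral receptor-binding domain rather than protein G, but one plate is a small price for possibly keeping his most practical candidate.

He should titrate that candidate and the brightest one, both uncoupled, on goat IgG and on blocker alone. Detecting the His-tag with a nickel-chelate enzyme conjugate avoids protein G binding the detection antibody. Another failure would call for a new preparation and a look at folding and aggregation.

Should both bind, he should try rescreening all six through a common C-terminal Avi-tag, biotinylated with BirA, freed of excess biotin, and loaded equally onto one lot of neutravidin liposomes.

The finished reagent can still use direct coupling if the chosen protein's conjugate is validated. He should keep the quiet variant in contention and run the ELISA before ordering the scale-up.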